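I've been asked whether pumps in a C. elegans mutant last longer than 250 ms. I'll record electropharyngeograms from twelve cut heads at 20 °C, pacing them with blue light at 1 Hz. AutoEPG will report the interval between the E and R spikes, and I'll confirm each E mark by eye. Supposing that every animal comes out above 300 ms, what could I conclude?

Mistaking the photocurrent for E would inflate the times, but inspecting the marks covers that.

My clock does stop before the event is over, and anything after such a stop goes uncounted. R marks corpus repolarization, while the terminal bulb finishes later, at the small r spike. That is how E-to-R can miss nemadipine-A lengthening paced wild-type pumps. Labs' results are mixed, so anyone claiming unchanged duration should check r or film the grinder.

Could the omission overturn my answer, though? This mutant's bulb may well linger, but uncounted time can only add to the total, and I need only a lower bound. If E-to-R exceeds 300 ms, the whole pump must exceed 250 ms. I'll use the usual output, label it E-to-R, and conclude that these pumps outlast the threshold.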